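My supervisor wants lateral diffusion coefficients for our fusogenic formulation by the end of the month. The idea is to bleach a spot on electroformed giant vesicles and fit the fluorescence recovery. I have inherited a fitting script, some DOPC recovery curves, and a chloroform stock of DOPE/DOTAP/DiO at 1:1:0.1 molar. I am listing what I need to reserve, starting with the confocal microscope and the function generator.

DOPE/DOTAP carrying this much DiO is lamellar in the cold but starts forming nonlamellar junctions around room temperature. Those junctions probably tie the film together, so my DOPC routine would give me virtually nothing to bleach, even with plasma-treated slides and a higher voltage. Every diffusion coefficient therefore depends on reserving a chiller as well. I will electroform for three hours with the chamber itself at 3 ± 1 °C, adjusting the amplitude upward only in cold runs. Once the vesicles have formed and sedimented, I can record their recovery curves at 20 °C.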